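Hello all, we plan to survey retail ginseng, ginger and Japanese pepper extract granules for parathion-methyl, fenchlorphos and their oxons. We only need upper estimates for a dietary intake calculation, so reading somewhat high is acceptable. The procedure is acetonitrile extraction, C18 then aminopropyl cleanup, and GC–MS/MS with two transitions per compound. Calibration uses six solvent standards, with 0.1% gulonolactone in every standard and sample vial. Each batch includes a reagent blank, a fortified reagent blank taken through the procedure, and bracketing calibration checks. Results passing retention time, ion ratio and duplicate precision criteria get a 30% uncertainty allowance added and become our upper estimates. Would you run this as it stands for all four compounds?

An upper estimate only works if the errors run upward or stay within the allowance. Solvent calibration in GC usually reads high for organophosphates, especially oxons, because matrix shields them from active sites in the inlet. That would be acceptable here. However, gulonolactone also shields the standards, so it shrinks that cushion, and I cannot count on enhancement to cover losses. Interference from ginger and pepper oils worries me less, given two transitions and a tolerance for high readings.

So where could analyte be lost? Acetonitrile extraction was established on produce that is mostly water, and dry goods need wetting first. These are dried extracts, typically granulated with lactose or starch, and no water addition is described. Acetonitrile barely dissolves such material, so residues enclosed during drying could stay inside. That threatens all four compounds.

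The oxons have a further weakness, since they hydrolyse more readily than their parents and must pass through a basic aminopropyl sorbent. The fortified reagent blank would reveal loss caused by the sorbent alone, but says nothing about degradation or suppressed response caused by herbal constituents. Duplicates would agree on a reproducible loss, and ion ratios would still pass. Adding 30% only compensates for recovery down to about 77%, and does nothing for a false nondetect.

I would therefore not run it as it stands. I cannot say that it will read low, but the risk is credible, particularly for the oxons, and none of the listed controls would expose it. I would disperse the granules fully in water before acetonitrile extraction and salting out. I would also spike each product type with all four compounds before wetting, and read those spikes against the planned standards. Where apparent recovery stays above about 80%, the calibration and allowance are reasonable. Below that, results and reporting limits need recovery correction before serving as upper estimates.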